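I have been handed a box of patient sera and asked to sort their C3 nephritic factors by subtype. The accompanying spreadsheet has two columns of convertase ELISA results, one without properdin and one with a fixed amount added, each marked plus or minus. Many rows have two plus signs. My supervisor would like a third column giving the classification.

What do two plus signs tell me? They show that some binding survives one dose of properdin. An antibody can manage that and still stabilize the convertase in serum only when properdin is blocked, so I cannot write "independent" yet.

I need activity measured both ways. I will replenish C3 with an equal volume of normal serum, build convertases on rabbit red cells with C5 blocked, and develop lysis separately, following time courses with and without a properdin inhibitor. Each arm gets scored when its own control returns to background, which happens later without properdin. I will express lysis relative to matching pooled serum and count ratios over three standard deviations above the healthy mean, after checking donors for outliers.

Dependent antibodies will work only with properdin, inhibited ones only without it, and independent ones either way. Purified immunoglobulin in depleted and normal serum will provide confirmation. A binding titration covering zero and 0.5–4 µg/mL properdin, preferably higher too, will add support, although it has no validated thresholds. Until then, the third column reads "undetermined."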